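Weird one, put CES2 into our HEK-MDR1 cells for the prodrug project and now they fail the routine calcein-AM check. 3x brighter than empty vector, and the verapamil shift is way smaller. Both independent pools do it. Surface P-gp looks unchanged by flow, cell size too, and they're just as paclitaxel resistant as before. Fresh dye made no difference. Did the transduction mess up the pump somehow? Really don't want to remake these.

The pump is probably fine, so don't remake them. CES2 is an esterase and is likely cleaving calcein-AM before P-gp can export it. Free calcein is trapped, giving brighter cells and a smaller verapamil shift, while the unchanged paclitaxel resistance shows that P-gp still works.

- To confirm, pretreat both pools and empty vector with the carboxylesterase inhibitor BNPP (about 100 µM, 30 minutes), then load with and without verapamil. Brightness should fall and the shift recover. Avoid loperamide, which is also a P-gp substrate.
- For routine checks, switch to DiOC2(3) efflux with and without 1 µM tariquidar, since it needs no esterase activation. Only revisit the pump if that also fails.

Your prodrug could face the same competition between cleavage and efflux, so include CES2 cells without MDR1.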